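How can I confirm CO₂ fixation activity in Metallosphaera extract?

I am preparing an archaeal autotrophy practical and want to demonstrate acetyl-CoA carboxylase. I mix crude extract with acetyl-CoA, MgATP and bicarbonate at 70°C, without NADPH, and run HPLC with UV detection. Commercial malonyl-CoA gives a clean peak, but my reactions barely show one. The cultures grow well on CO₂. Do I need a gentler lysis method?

Before changing the lysis, check for free malonate. At 70°C in crude extract, malonyl-CoA may lose its CoA too fast to accumulate, and your detector then misses the carboxylated product. Leaving out NADPH restricts downstream reduction but does nothing to prevent hydrolysis.

Replace your bicarbonate with 40 mM NaH¹³CO₃ and withdraw portions at 0, 5 and 10 minutes. Stop them cold, since malonate can decarboxylate in hot acid. Blow them dry with nitrogen, then treat with a 1:1 mixture of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C. On GC-MS, malonate's [M−57]⁺ ion is calculated at m/z 275, moving to 276 with one labeled carbon. Run unlabeled malonate to obtain its retention time and natural 276/275 ratio, r. Your signal is area(276) − r × area(275). It should grow over time and require both acetyl-CoA and ATP. Present it as detection rather than a rate.

I am extrapolating from limited evidence on propionyl-CoA carboxylase, so add your commercial malonyl-CoA to extract at 70°C as a check. Rapid conversion to malonate supports this explanation. If it persists, revisit the lysis. If it disappears without giving malonate, pursue downstream products.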